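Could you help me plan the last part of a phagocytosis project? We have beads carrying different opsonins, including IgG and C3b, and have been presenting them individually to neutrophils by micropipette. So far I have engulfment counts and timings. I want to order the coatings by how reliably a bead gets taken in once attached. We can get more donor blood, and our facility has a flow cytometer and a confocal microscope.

The most important change is to let cells meet beads in suspension. With a pipette, C3b and IgG can look identical, yet after free mixing most cell-associated IgG beads are inside while many C3b beads remain on the surface. Use your timings to describe mechanics, and build the ranking this way.

1. Couple an Atto647-bearing oligonucleotide covalently to the beads. Add opsonins at matched densities, leaving one batch bare. FITC can serve as a second, unquenched label for total association.
2. Shake roughly ten beads per cell at 37°C without serum, initially for 10–25 minutes. Titrate the coating so uptake stays below its plateau, where differences disappear.
3. Move the tubes to ice and divide each in two. One portion receives the complementary oligonucleotide carrying BlackBerry Quencher at 1 µM final, and the other receives buffer. Fix both after ten minutes on ice.
4. Acquire cells and free beads together, with separate gates. Divide quenched by unquenched free-bead fluorescence to get r, which should be close to zero.
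5. Take background-subtracted mean Atto647 signals from all neutrophils, Q with quencher and U without. Rank within each donor by (Q/U − r)/(1 − r). This estimates the internalized fraction if the dye stays equally bright inside. Don't use the percentage of positive cells, since a single swallowed bead makes a cell count regardless of how many are stuck outside.
6. Verify bead positions on your confocal.
7. For independent support, settle cells on density-matched coverslips for 30 minutes. Score adhesion and spreading separately, ideally by reflection interference contrast. Count cells that never spread, because those that do can reach similar final areas on either coating.

Nobody should assume forced contact is the proven cause if your two assays disagree. To investigate, first match bead size, temperature, antibody source and cell isolation. Also restrict your conclusion to beads, since C3b-coated bacteria are readily internalized.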